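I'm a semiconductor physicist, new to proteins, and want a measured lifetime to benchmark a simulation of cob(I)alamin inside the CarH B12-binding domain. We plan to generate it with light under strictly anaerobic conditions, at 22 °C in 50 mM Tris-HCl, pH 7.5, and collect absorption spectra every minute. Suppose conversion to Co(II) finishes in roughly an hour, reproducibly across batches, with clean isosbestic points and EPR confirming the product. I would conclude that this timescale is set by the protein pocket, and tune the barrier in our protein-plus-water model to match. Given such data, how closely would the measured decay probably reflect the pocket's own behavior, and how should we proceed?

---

A lifetime can benchmark a barrier if the experiment and the model contain the same reaction. For an excited state relaxing, that is often safe to assume. But going from Co(I) to Co(II) is an oxidation, so I need to know what takes the electron and whether the model includes it.

Trace oxygen is the obvious candidate. Strict anaerobic handling and agreement between batches make an erratic leak unlikely, though they can't exclude a steady background. The probe light could drive some chemistry, but brief, shuttered exposures should keep that small. The isosbestic points and EPR argue against accumulating intermediates or a misidentified product, yet neither identifies the oxidant.

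That leaves protons. Cob(I)alamin is a strong enough reductant that protonation can open a route to Co(II) and hydrogen. Free protons are only about 30 nM at pH 7.5, but Tris has a pKa near 8.1, so roughly 40 mM of it is protonated. That is a million times more abundant, and it is a far better proton donor than water. The pocket may shield the cobalt, but I can't assume it stays sealed after photolysis removes the upper ligand and rearranges the protein. Even occasional access could matter over an hour. A buffer-driven reaction would also give clean, reproducible spectra, exactly as described, while being absent from a protein-plus-water model.

So I see a substantial risk that the hour reflects the solution as much as the pocket, and that the intrinsic lifetime is longer, possibly severalfold or more. I am confident these data can't separate the two, and less sure that Tris is responsible.

Before tuning the barrier, I would measure rates at several Tris concentrations, holding pH and ionic strength fixed, and repeat the series in a different buffer such as HEPES. If the rates extrapolate to a common value at zero buffer, I would use that as the benchmark. Until then, I would treat the measured lifetime as a lower bound.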